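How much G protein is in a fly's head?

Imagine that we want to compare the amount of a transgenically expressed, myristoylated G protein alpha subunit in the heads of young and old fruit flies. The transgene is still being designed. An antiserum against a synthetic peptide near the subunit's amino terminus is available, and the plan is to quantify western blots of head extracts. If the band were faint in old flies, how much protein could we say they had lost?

The usual approach takes band intensity as proportional to protein, which fails if the serum binds some forms better than others. Gly2-dependent acylation makes intact, short Plasmodium calpain fusions escape one serum against their unmodified N terminus. For a fly protein and another serum, we should allow for this without assuming it.

Let T be total protein and f the acylated fraction. Let e be the serum's response to an acylated molecule relative to an unacylated one. In this simple two-form model, the serum signal is

S = aT[(1 − f) + ef] = aT[1 − f(1 − e)],

where a is a constant for the blot. When f is near one and e is near zero, the band vanishes however large T is. Thus S alone cannot demonstrate loss or cleavage.

An antibody to a distant tag binds both forms, giving

G = bT,

where b is another constant. This is the measurement we need, because neither f nor e appears in it.

A G2A mutant cannot be myristoylated, so its f is zero and its S/G equals a/b. On a shared blot,

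Q = (S/G for wild type) ÷ (S/G for G2A) = 1 − f(1 − e).

A Q clearly below one means that the serum undercounts wild type. It does not measure myristoylation, since e is unknown and G2A also removes any palmitate that depends on myristate.

The procedure follows from these equations.

1. Express wild-type and G2A transgenes with a C-terminal YFP as abundance reporters.
2. Extract heads in RIPA with 5 mM EDTA and protease inhibitors.
3. Run SDS-PAGE, transfer to nitrocellulose and block with 5% milk.
4. Obtain G with anti-GFP, starting at 1:5,000.
5. Strip, obtain S with the serum, starting at 1:250, and calculate Q.
6. Correct G for loading, and report the fractional loss of tagged wild-type protein as 1 − G(old)/G(young).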